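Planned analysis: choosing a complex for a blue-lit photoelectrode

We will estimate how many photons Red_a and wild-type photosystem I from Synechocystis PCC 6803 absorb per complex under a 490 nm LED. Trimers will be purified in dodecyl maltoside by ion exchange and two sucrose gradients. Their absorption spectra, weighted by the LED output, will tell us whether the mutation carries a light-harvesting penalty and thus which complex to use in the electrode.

The estimate will use trimers that have passed through one additional sucrose gradient. After the standard purification, these samples can contain unequal amounts of loosely bound carotenoid. An excess in the wild type makes the mutant appear deficient at 350–520 nm even though it retains its structural carotenoids. Our LED falls inside that range, so the error would pass directly into the ranking. The additional gradient largely removes this signal while leaving the red chlorophyll difference nearly unchanged. Solvent extraction cannot substitute, because it combines both pools.

1. We will record room-temperature spectra at an optical density of 0.8 at 680 nm in 30 mM Tricine-NaOH pH 8, 15 mM NaCl, 0.05% dodecyl maltoside.
2. We will dilute both stocks to 50% with 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% dodecyl maltoside.
3. We will load them onto 10–30% sucrose gradients in the dilution buffer and centrifuge at 242,832 × g for 12 hours.
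4. We will collect the trimer bands and measure them as in step 1.
5. We will divide every spectrum by its 550–750 nm area, then multiply by 95 for wild type or 96 for Red_a, their chlorophyll counts per monomer.
6. We will overlay the mutant-minus-wild-type curves from the two stages. We expect any blue-green dip to largely disappear and the red difference to remain, which identifies the dip as loose pigment. A persistent dip will prompt pigment analysis and independent preparations. A changed red difference will prompt a search for damage or free chlorophyll.
7. We will archive the initial spectra. Whether unequal loading reflects chance carryover or a strain difference is unsettled, and repurification would erase either.

Finally, we will multiply each normalized, repurified spectrum by the LED's photon spectrum and integrate over wavelength. The mutant-to-wild-type ratio of these integrals will be the light-harvesting figure used to choose the complex.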